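A microbiologist would naturally assume that strains grown on the same agar have been fairly compared. Yet air and catalase, a normally protective supplement, harm mycobacteria that are short of the housekeeping protein ClpC1, probably because these cells hold excess reactive iron. Standard plates can rank them below a strain that they otherwise outgrow.

Cell biologists face a similar difficulty when comparing stem-cell-derived lung cells with cells from tissue. The latter need supporting fibroblasts and weeks of growth. Given the same treatment, the derived cells lose identity markers and seem a poorer match than they are.

In each case, uniform treatment penalises the candidate that it suits less.

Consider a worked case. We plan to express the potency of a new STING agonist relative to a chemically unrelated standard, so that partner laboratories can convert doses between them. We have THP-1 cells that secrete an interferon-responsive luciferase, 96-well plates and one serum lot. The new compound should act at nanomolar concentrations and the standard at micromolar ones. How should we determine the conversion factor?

The agonists are our unlike candidates, and the treatment that we would match without thinking is the length of exposure. If one acts more slowly, a short assay will underrate it, much as standard agar underrates the sensitive strain. A partner using our factor in a longer experiment would then add far too much of it.

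The lung cells can each be given their own conditions, but neither agonist has a uniquely correct hour. Their potency ratio can itself depend strongly on readout time, and must be measured accordingly. Obtain complete curves for both at 8 and 24 hours, diluting far enough to capture a hundredfold shift. Compare early STING phosphorylation at each compound's EC80, recording when that dose was defined, although a delay will not reveal its own cause. If both EC50s shift similarly in independent experiments, issue one factor for the tested window. Otherwise, sample further times and give the partners a table of factors by hour.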